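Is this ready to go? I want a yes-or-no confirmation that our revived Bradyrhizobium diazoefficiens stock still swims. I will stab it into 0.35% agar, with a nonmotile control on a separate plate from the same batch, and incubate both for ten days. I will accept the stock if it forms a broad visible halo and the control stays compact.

People usually worry that overly soft agar will let anything spread, but your nonmotile control covers that.

You are also letting visible growth stand for where cells are. Visibility rules borrowed from broth can mislead in a different medium. Around these colonies, clear agar 4 mm out holds about 10⁷ CFU/ml, roughly 100 times a steep extrapolation, so your plate may well contain unseen cells.

That matters only if the conclusion depends on their number or reach. Yours depends on whether a halo forms, and additional swimmers beyond it cannot turn a yes into a no.

Run it as written. Photograph both plates on day ten, and accept the stock if it has spread well beyond the control.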